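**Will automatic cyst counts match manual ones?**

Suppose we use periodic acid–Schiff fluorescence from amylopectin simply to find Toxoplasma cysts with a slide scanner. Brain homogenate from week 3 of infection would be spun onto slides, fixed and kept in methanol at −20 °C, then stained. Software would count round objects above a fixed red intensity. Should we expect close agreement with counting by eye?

**Best answer**

A detection threshold turns brightness into presence or absence. Any processing that weakens a signal can therefore erase objects from a count, beginning with the faintest.

Week 3 cysts can be low in amylopectin already, and methanol fixation and storage weaken their fluorescence further. Nobody knows why, or has put a size on it. I'd suspect an undercount, which you might read as a light cyst burden.

Alcohol's reputation for preserving glucans comes from soluble glycogen, and insoluble amylopectin stains more brightly after paraformaldehyde and buffer. Fix for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline, and store in that buffer, without fixative, at 4 °C. Naturally faint cysts may still escape, so outline the walls with fluorescein-conjugated Dolichos lectin and check what fraction the scanner finds on those slides.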